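A zebrafish researcher would naturally assume that anaesthetic merely keeps an embryo still. Yet tricaine during mild heating prevents a reporter for the heat shock gene hspb11 from responding, probably because it needs the muscle activity that warmth provokes. A step taken just to permit measurement can thus decide the result, even when every group receives it.

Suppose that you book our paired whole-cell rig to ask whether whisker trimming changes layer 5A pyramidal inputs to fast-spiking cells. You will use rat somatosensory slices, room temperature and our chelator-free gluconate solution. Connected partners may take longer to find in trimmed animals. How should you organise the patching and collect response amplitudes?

You too must intervene in a living system before you can read it, and that intervention may move the baseline. Pipette solution is your anaesthetic, and transmitter release is the activity exposed to it. Whereas tricaine can be withheld during heating, dialysis accompanies every whole-cell measurement, so you must match the exposure. Holding pyramidal cells through longer searches could make trimming seem to strengthen synapses.

This is because presynaptic dialysis appears to raise release probability here, even without chelator. Responses nearly double in 20–30 minutes as failures and paired-pulse ratio drop. Layer 2/3 inputs remain stable, so don't rely on experience there.

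We recommend a pilot replacing each partner separately, in which only a fresh pyramidal cell should renew the growth. Thereafter, patch the interneuron first and log both break-ins. Compare groups during the first ten minutes of pyramidal dialysis and again after 30 minutes, checking that any difference holds in both windows.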